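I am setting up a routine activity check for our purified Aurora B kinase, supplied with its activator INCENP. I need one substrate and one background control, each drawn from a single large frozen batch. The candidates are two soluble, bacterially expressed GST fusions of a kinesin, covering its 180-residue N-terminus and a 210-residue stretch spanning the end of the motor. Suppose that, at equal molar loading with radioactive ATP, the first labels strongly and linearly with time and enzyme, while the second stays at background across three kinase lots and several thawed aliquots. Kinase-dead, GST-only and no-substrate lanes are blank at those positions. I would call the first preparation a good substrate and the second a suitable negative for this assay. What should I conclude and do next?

Start with whether the strong band could be something other than Aurora B labeling your fragment. The fusions should run at roughly 46 and 49 kilodaltons, where autophosphorylated kinase or an INCENP fragment might plausibly appear. Your no-substrate lanes are blank there, so that explanation goes. The GST-only lane argues against labeling of the tag, and the kinase-dead lane argues against a contaminating kinase. Linearity with time and enzyme shows that the signal can register a loss of activity, which is the job you need it to do.

The negative deserves a little more thought. A fragment cutting through the end of a motor domain could be soluble yet misfolded, and might hide a site that is accessible in the intact kinesin. That would matter if you were mapping phosphorylation sites or claiming that this region is never a target. You are only asking this preparation to remain at background in this assay, and it does so at equal molar loading across three kinase lots. Whether it lacks sites or conceals them does not change its usefulness.

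Could it be blank because it carries an inhibitor? That is possible in principle, but it sits in its own reaction and cannot suppress the positive one. The other blank lanes already show independently that background is low, so a mixing experiment would not change your judgment of a kinase lot. Might a fresh preparation fold differently and begin to label? It might, but you are drawing from one large frozen batch, and several thawed aliquots have already agreed.

I am confident in your reading because it claims only what you have tested. The first preparation is a good substrate, and the second is a suitable negative for this activity check. Adopt the pair and begin routine use at a reaction time and enzyme amount within the linear range you found.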